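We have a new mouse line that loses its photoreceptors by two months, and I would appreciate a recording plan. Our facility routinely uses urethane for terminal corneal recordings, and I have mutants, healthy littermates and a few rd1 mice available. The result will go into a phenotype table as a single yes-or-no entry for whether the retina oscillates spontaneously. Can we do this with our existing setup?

Yes, go ahead with your usual urethane protocol. It causes trouble when the frequency or width of the rhythm is the result, as when designing a filter, because it slows and narrows the rd1 peak. Your table asks only whether a rhythm is present. Urethane leaves a tall, distinct peak in rd1 and serves that purpose well.

Use the same regimen for all three groups, and leave out diazepam, which can nearly erase the oscillation. Fix the head, tape back the whiskers and record from the cornea in darkness at 0.1-500 Hz, sampling at 2 kHz. Log breathing and heartbeat alongside.

Filter at 1-45 Hz, split the trace into five-second epochs, remove artefacts and average the spectra for each eye. Look for a peak above the aperiodic background that recurs across mutants, is missing from healthy littermates and does not track either physiological trace. Look carefully at low frequencies, where breathing could obscure a slow rhythm. The rd1 mice will show whether the rig can detect an oscillation. If the mutants meet those criteria, enter yes and note the recording conditions.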